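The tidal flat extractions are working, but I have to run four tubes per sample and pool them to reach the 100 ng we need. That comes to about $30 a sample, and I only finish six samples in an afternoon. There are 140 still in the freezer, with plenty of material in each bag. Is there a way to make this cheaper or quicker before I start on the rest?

Yes, I'd lyse more sediment at once and put it all through one column. At about 25 ng per tube you're nowhere near column capacity, and the current method will cost $4,200 and about 24 afternoons.

1. Ask whether you really need 100 ng. Many library preps work with 10 ng or less, in which case one tube would do.
2. Otherwise, spin off the pore water and bead beat 1.5 to 2 g of mixed sediment in a 15 mL tube. Scale up the lysis, inhibitor removal and binding solutions proportionally, buying them separately if that's cheaper.
3. Load the cleared lysate onto one column, ideally on a vacuum manifold. Add an extra wash and elute in 50 µL, passing the eluate through twice.

Try this on three samples you've already extracted, including the muddiest, plus a blank. Compare yield and amplification, neat and at 1:10, because inhibitors scale up too. If the column clogs, split the lysate between two.

If yield stays low, the sediment may be binding released DNA. For bacteria, try washing cells off in phosphate buffer, removing solids at 500×g, then pelleting the cells at 10,000×g and bead beating them alone. Results are mixed and attached cells can be lost, so compare whole-cell spike recovery and native yield both ways.

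If buffer costs eat the saving, a homemade phosphate and SDS lysis followed by PEG precipitation and one cleanup column is usually much cheaper. Large-format soil kits save handling but probably not money.

Settle on one method for all 140, and check community profiles before combining them with the earlier samples. Weighing portions ahead will also free up your afternoons.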